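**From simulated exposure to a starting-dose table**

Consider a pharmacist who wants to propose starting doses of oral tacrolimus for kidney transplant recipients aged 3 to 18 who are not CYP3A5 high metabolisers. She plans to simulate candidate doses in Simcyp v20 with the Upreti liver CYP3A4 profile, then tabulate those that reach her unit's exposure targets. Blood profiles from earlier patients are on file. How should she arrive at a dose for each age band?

A table built straight from the defaults would suggest doses that are too low, particularly for younger children. The Upreti selection keeps intestinal CYP3A4 at its adult level, and oral tacrolimus AUC is then overpredicted about twofold in this population. A dose matched to an AUC target would deliver only around half the intended exposure.

Before searching for doses, the pharmacist should assign the liver's CYP3A4 ontogeny parameters to the gut too. This removes most of the AUC bias and its age trend. Laboratories differ in what they find, so she should simulate her earlier patients with flat and Upreti guts, leaving the liver untouched, and compare AUC, peak and trough with the records across age.

The correction is partial. Peaks still average roughly 40% too high, and troughs roughly a fifth too low. A dose raised until the simulated trough reaches target would therefore tend to overshoot in patients.

She should build the table with the gut curve that her records support, starting from Upreti in both organs, and state the remaining trough bias beside the proposed doses.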